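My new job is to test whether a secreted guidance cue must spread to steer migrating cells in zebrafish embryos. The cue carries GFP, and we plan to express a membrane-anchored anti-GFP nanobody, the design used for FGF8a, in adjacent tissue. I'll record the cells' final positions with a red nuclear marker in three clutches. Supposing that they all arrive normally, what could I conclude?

I notice that our confidence in the intervention is borrowed from a different target, and that I only measure a distant consequence. In any such design, a tool that did nothing gives the same answer as a process that wasn't needed. Here an empty trap would leave migration intact, and I would be tempted to call spreading unnecessary.

That is only a suspicion for this cue. Still, success with FGF8a can't vouch for it, since the worm FGF EGL-17::YPET isn't visibly captured by a Morphotrap that works for Wnt. The tag is compatible, and nobody knows why it fails. Its receptor isoform EGL-15(5A), placed on body wall muscle, does capture EGL-17, yet about half the target cells still arrive.

Normal positions alone would therefore settle nothing. I'll look for cue accumulating on the adjacent tissue, against siblings without the trap, and quantify it in migrating cells at matched stages and positions. If capture is absent, I'll try the cue's own receptor isoform as the sink. Even then I'll measure depletion, and claim only that migration tolerates the reduction I find.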